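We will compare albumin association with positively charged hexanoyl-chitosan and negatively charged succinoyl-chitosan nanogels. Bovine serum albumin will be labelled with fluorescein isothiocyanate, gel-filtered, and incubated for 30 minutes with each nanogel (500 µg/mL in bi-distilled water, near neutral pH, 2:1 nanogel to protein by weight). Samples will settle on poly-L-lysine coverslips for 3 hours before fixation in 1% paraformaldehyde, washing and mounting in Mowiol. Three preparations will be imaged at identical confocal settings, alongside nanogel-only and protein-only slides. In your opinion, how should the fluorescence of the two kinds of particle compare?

Fluorescein is anionic near neutral pH, so free dye could stick to a cationic nanogel and mimic protein binding. That would require a substantial amount of unconjugated dye, but gel filtration removes nearly all of it, and the thiourea linkage is stable over these few hours. The attached dye adds a little negative charge to a protein that is already negative, so it is unlikely to change which nanogel is preferred. The fluorescence can reasonably be read as albumin.

With an isoelectric point near 4.7, albumin will be attracted to hexanoyl-chitosan, especially with so little salt to screen the charges. The hexanoyl groups also offer hydrophobic contacts. Succinoyl-chitosan should largely repel it, although positive patches on the protein may permit some binding.

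The hexanoyl-chitosan particles should therefore appear as distinctly brighter green spots, with the succinoyl-chitosan particles faint or near background. Compare intensity per particle above the local background, using the nanogel-only slides for autofluorescence and the protein-only slides for albumin adsorbed to the poly-L-lysine.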